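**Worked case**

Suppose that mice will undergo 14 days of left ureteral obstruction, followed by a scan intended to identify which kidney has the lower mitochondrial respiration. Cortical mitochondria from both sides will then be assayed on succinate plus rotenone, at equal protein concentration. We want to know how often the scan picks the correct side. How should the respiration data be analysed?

The familiar worry is that an obstructed kidney yields less material, but matching protein concentrations keeps yield from setting the rate.

A subtler issue is that each kidney is compared with another in the same injured body, and subtraction removes anything common to both. At 14 days the unobstructed side can be substantially impaired too. Anyone estimating the damage caused by obstruction would understate it without sham-operated animals.

That error arises only when one side is taken to represent health. Here the question is simply which side is lower. Both may well decline, but subtracting the same sham value from each could never change their order.

Use the ordinary paired comparison, with no extra animals. Assay each mouse's kidneys together, calculate left minus right, and report the proportion of mice in which the sign agrees with the scan, with a confidence interval.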